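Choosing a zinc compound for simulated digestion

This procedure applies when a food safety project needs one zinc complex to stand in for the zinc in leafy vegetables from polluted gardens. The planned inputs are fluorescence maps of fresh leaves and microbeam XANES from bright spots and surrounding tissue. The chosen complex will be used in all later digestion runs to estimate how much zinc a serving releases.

People eat the whole leaf, so the stand-in must reflect most of its zinc. Matching microbeam spectra cannot establish that. In zinc-rich spinach, points can agree and hotspots look histidine-like while ground leaf looks more like malate. Radish is mainly histidine-like even in bulk, so check each vegetable.

1. Add a broad-beam spectrum of intact leaf at the same beamline as the points. This step matters most, because it includes zinc too dilute to give a clean point spectrum.
2. Grind that tissue and remeasure it. Grinding is a workable route to a bulk spectrum, but it might shift zinc onto organic acids and has not been shown to be truer than the microbeam.
3. Calibrate against zinc foil, compare successive scans for damage, and use one set of standards. Zinc histidine has a lower, broader white line than zinc malate, but its edge is only about 1 eV lower, so small offsets matter.
4. Locate the points on a representative map's intensity histogram, allowing for thickness. Divide the background-subtracted counts in the sampled range by the map total to get w. A species with fraction f in that range makes up between w × f and w × f + 1 − w of the leaf's zinc, which shows how much the points leave undecided.
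5. Compare the spectra. If no mixture of points reproduces the intact broad spectrum, a pool was missed, and longer counts or summed weak spectra are worth trying. A change on grinding indicates a preparation artifact, so turn first to the intact spectrum. Agreement throughout supports using the points as representative.
6. Record the points as local results with their relative loadings, so that nobody mistakes them for leaf averages. Choose the digestion compound from the bulk fit.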